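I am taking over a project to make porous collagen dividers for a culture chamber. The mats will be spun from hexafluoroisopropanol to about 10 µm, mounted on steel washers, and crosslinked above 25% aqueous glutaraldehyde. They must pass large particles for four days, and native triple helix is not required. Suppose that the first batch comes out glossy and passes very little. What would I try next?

Most people would worry that the solvent denatures collagen, but this project doesn't need the native fold. What catches my attention is that the protein sits in a wet atmosphere while it is still unfixed. A fine network that takes up water can lose its stiffness and flow together before any crosslinks restrain it.

Collagen spun this way often behaves much like gelatin, whose fibers can merge in this vapor. A glossy, tight mat would make me suspect the same thing. If I blamed the spinning, I might discard a perfectly good recipe, and if I just shortened the exposure, I might get dividers that dissolve. Electron micrographs from before and after the chamber should show where the pores are lost.

If it happens in the chamber, I will borrow a method from gelatin, spinning about 175 µm of polyvinylpyrrolidone (PVP) fibers and laying the thin protein mat over them. Under gelatin, this layer slumps into a film without engulfing the fibers, probably protecting them by absorbing moisture, and it remains soluble. The evidence is limited even there, and my spinning solvent might attack the PVP, so I will inspect the fresh stack too.

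I will start with 90 minutes over 25% solution in the hood, with a bare mat for comparison, then mount dry, dissolve the backing and quench. Success should mean unchanged diameters across about 100 fibers, and a divider still passing particles on day four.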